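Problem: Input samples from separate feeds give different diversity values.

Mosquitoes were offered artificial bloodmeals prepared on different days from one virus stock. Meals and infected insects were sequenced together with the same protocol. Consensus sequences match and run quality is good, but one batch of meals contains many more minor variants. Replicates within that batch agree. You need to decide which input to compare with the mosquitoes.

Possible cause: Guanine may have oxidized in that batch of blood, creating false G>U calls. These can survive read filters and occur without acoustic shearing. Replicates can share the damage. This explanation rests on sparse evidence, so check before filtering.

Diagnosis: At equal depth, count each of the twelve substitution types in every meal and insect, retaining rare calls and genome orientation. Calculate each X>Y rate by dividing Y bases at consensus X positions by the total depth there. Plot calls by position and color them by type. Dispersed, rare G>U enriched only in meals points to damage. An excess in all libraries suggests a shared step, such as library preparation.

Remedy: If the pattern fits, use the unaffected batch or sequence the stock. As a fallback, remove G>U within the affected frequency band from all samples and mark it as uncertain. Avoid a blanket 2% cutoff, which could discard most real input variants.

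Verification: Recompute diversity with and without G>U. Check whether the batches converge and whether differences from mosquitoes remain.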